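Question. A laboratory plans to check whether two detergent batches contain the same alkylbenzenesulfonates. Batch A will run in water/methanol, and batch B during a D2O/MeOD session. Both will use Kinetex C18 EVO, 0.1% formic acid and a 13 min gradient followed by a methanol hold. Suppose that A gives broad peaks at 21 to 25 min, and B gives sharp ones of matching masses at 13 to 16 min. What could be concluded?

Model answer. Sample and solvent change together, and the comparison relies on peaks from the isocratic part of a run. Solvents that seem interchangeable under a steep gradient need not be so there, probably because the gradient masks their differences. The mechanism remains unknown.

Batch B's earlier peaks invite the conclusion that it contains more highly branched isomers. Yet the eluent alone could produce this pattern, so a matching batch might be wrongly rejected. No difference has been demonstrated.

In D2O/MeOD on this column, surfactants combining a polar head with a long apolar tail can leave the hold and sharpen near the gradient's end, gaining up to about 10 min. Matching across these eluents therefore needs a window from 11 min to beyond the normal time, with pairs confirmed by accurate mass, fragments and the behaviour of homologues. The laboratory should also inject A in D2O/MeOD. If the eluent is responsible, its peaks should move forward to join those of B.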